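Someone measuring a mild Newcastle disease vaccine vector would naturally take a healthy-looking culture to be uninfected. Some cell lines, however, support infection with barely any visible injury, so counts based on damage come out low. The general point to learn is that scoring a downstream event misses every positive in which that event fails to follow.

**Apply it**

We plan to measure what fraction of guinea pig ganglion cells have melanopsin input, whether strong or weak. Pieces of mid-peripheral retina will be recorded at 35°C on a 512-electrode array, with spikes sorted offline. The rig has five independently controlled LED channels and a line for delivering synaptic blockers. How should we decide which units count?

**Match the parts**

The obvious choice is to block synapses and see which cells still answer to light.

| Role | Vaccine assay | Retina |
|---|---|---|
| Property sought | Infection | Melanopsin current |
| Event scored | Visible injury | Spikes under blockade |
| Positive overlooked | Subtly affected culture | Probably a cell whose current only modulates firing |

**Predict**

The fraction would err low. In mouse retina, 10 s steps under blockade can yield roughly a third of putative melanopsin cells, probably mostly M1. That finding varies between laboratories and needs checking in guinea pigs.

**What to do**

- Before drugs, interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, separated by 80 s of darkness. Match them for guinea pig cones, and make both saturate rods.
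- Pass units with greater late firing to the high spectrum (p < 0.0025) and no comparable onset increase.
- Run the blockade test afterwards, and compare the two lists. Substantial undercounting should appear as many spectral-only units.
- Count units passing either test. A virologist can settle on one better cell line, but these two tests can detect almost separate populations, so neither should replace or be required to confirm the other.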